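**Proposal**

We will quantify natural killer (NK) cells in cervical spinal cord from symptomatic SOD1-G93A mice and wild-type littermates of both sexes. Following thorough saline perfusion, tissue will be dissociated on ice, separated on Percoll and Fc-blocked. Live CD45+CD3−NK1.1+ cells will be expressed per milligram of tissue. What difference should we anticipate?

**Review**

Most readers would worry about circulating cells, but your perfusion largely deals with those. My concern is that a definition developed in one tissue is being exported to another. A marker is only known to be specific among the cells examined, and elsewhere it may add strangers to the count. In macaque cortex, the pyramidal neuron stain SMI-32 also labels probable interneurons, whose receptors can then be assigned to the wrong class.

Your equivalents are microglia and CD45-high F4/80+ myeloid cells, which can be NK1.1-positive in symptomatic cord. I would therefore expect a larger population in the mutants, but it would not demonstrate more NK cells. Microglial upregulation of Klrb1c, which encodes NK1.1, points to expression that blocking cannot remove.

The bias could explain the whole difference, though its size is unknown and some groups do report NK infiltration. Please test this by adding CX3CR1 and F4/80 to assign lineage, and requiring NKp46 and CD49b on nonmyeloid cells. Multiply each compartment's count by its NK1.1+ fraction, then report how much of the disease-minus-control difference each supplies.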